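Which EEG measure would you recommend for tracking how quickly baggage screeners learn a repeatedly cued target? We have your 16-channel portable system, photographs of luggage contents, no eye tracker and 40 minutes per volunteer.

I'd use the late slow wave evoked by a centrally presented target cue, measured before people start scanning the bag. Simple shapes give a parietal positivity that shrinks as a target repeats. Photographs can instead give a shrinking frontocentral negativity, so rising voltage needn't mean growing effort.

1. Record Pz, P3, P4, CPz, Cz, Fz, PO7 and PO8, reserving channels for both mastoids and horizontal and vertical EOG.
2. Show the cue for 250 ms, leave 900 ms of fixation, then present the bag.
3. Keep each target for six trials. Sixty runs at four seconds per trial take 24 minutes, leaving time for capping and breaks. Use a fresh target for each run.
4. Filter at 0.1 to 30 Hz, with averaged mastoids and a 200 ms baseline. The negativity isn't guaranteed, so first plot Fz, Cz and Pz averaged across repetitions.
5. Take the signed mean from 475 to 700 ms, after the N2 and N400, which respond to novelty and familiarity. Use Cz for a frontocentral negativity, or Pz, P3, P4 and CPz for a parietal positivity.
6. Plot amplitude and reaction time against repetition, expecting the largest change early. Group curves should be usable, but individual learning rates will be noisy.

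Some of the change may reflect simple picture repetition, so pilot a block with repeated pictures that aren't targets.

Contralateral delay activity is better if you specifically need to show the target leaving visual working memory, but it requires lateral cues, steady fixation and far more trials. The N2pc suits questions about attentional selection, provided you can replace the bags with brief, balanced object arrays.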